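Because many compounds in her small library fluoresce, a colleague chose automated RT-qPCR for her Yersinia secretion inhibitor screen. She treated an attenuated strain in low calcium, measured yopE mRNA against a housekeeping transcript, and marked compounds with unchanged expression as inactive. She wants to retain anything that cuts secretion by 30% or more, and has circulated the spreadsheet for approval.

Transcript levels reflect a secretion block only through feedback, which appears to require inhibition of about 70% or more. Even precise qPCR can therefore show normal yopE mRNA when secretion is halved. Her inactive calls are premature.

Every compound needs a measurement of exported protein. She can pregrow YopM–β-lactamase cells at 26 °C in low calcium, treat 25 µl aliquots at about 50 µM, and hold them at 37 °C for two hours. She should then spin them, mix 10 µl each of supernatant and 500 µg/ml nitrocefin, and measure absorbance (A) at 490 nm after 30 minutes.

With compound colour and cell density accounted for, inhibition equals 1 − (A_compound − A_null)/(A_vehicle − A_null), where the null cannot secrete. Reproducible decreases beyond noise should proceed to toxicity checks, β-lactamase controls and gels of native Yops. Her qPCR can then help classify them.

Few compounds support the feedback threshold. Plotting both assays against gels for titrated inhibitors, including a partial one, will show what each can detect.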